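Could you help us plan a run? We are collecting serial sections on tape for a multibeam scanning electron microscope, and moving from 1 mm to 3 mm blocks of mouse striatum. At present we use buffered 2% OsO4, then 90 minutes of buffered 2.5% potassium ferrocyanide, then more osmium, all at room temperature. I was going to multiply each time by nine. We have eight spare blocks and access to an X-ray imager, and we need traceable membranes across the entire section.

Use the factor of nine as an estimate for osmium penetration, but time the ferrocyanide independently. It can draw osmium out of the exterior before the interior has been treated. Short baths can leave gradients, while very long ones at room temperature can make tissue fall apart.

There is no agreed safe limit. Some labs report damage after about 12 hours, yet 17–22 hours followed by more osmium can stain 2 mm brain blocks evenly. Evidence on when damage begins is thin. If you find a protocol validated for your size, follow it throughout, including its rinses, temperatures and later osmium. Otherwise, proceed as follows.

1. Osmicate the spares and cut one open to confirm that the centre is stained.
2. Move five into buffered 2.5% ferrocyanide at room temperature. Remove them at 90 minutes and 6, 12, 18 and 24 hours. These are starting suggestions. Give all five the same subsequent processing, including the second osmium.
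3. Secure another in a sealed vial of the solution and record an X-ray projection about every minute. Correct for illumination and bath background, then plot absorption against depth and time.
4. Track that block's height. Shrinkage of 2% in each dimension raises density by about 6% without any added metal.
5. Examine the edge and core of each timed block by electron microscopy. This decides the matter, because X-rays cannot establish membrane contrast. A pale border, pale areas around vessels or a crumbling surface suggests excess time. Weak central contrast suggests too little.
6. Choose the shortest duration that works across the section, and confirm it on your last spare.

If none works, each fallback has a cost. Premixing osmium and ferrocyanide leaves a dense band several hundred micrometres deep and shrinks height by about 5%. Adding 6–11% formamide evens that staining, but expect height to grow by 10–15%. A separate 2.5% ferricyanide bath appears to avoid washout, though you would need to test its contrast.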